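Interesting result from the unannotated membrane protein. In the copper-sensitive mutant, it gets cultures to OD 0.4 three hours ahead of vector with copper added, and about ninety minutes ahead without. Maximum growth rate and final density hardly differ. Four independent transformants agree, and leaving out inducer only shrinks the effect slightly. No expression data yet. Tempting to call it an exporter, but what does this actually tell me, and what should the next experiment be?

So far, you have a construct that shortens the apparent lag relative to vector, which isn't yet evidence of export. Half the advantage appears without copper, and the rest could be the same effect stretched by stress. Four transformants make a chance mutation unlikely, but all are compared with the same control.

I'd consider these explanations, in order:

- The inocula differ in viability or recovery from stationary phase. With a 45-minute doubling time, fourfold more live cells would explain ninety minutes. Starting from exponential cultures should remove this.
- The empty vector imposes a cost that any insert relieves, which would fit the weak inducer response. Occasionally this is early lysis by a host prophage, with regrowth making it look like lag. An unrelated insert would then do as well as your candidate.
- Leaky expression gives general stress protection, which should also appear with other stresses.
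- The protein protects specifically against copper, through export, binding or reduced entry.

Next, run a copper dose response from matched mid-log precultures, diluted to OD 0.01, and plate the inocula for viable counts. Compare the candidate with vector, a frameshifted version or unrelated membrane protein, and a known exporter such as CopA. Use no copper plus about six twofold steps spanning the mutant's inhibitory concentration, with and without inducer. Include the plasmid-free mutant without antibiotic to reveal any vector cost, and keep to one medium batch, since copper availability varies.

Read about every six minutes and look on a linear axis for a stall or dip below about OD 0.25. If only the vector shows one, make the neutral insert your baseline, and check for phage by spotting supernatant dilutions on a sensitive strain.

Compare each strain with its own copper-free curve. If the candidate grows at concentrations that stop the neutral control, you have evidence of protection, and spotting tenfold dilutions on copper plates will confirm it with less sensitivity to lag. If the advantage vanishes or the neutral insert matches it, check expression with a tagged version before dropping the candidate.

Should protection hold up, test zinc and a nonmetal stress for specificity, then measure cellular copper by ICP-MS. Less copper supports export or reduced uptake, while unchanged or higher levels suggest binding or tolerance. Calling it an exporter will take an efflux or vesicle transport assay.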